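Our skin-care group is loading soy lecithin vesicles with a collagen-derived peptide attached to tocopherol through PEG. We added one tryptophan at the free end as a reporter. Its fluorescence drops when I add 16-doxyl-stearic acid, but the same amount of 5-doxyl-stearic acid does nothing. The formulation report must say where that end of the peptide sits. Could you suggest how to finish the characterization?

Titrate acrylamide with and without vesicles, exciting at 290 nm and including untagged peptide. Plot unquenched over quenched intensity against concentration. A largely preserved slope and emission near 350 nm indicate exposure, whereas burial requires strong protection and a blue shift. Confirm attachment separately with di-8-ANEPPS before reporting an exposed residue as surface-bound.

Your existing pattern gives no depth, because 16-doxyl can probably swing up and quench tryptophan at the interface. Evidence for this is narrow and comes from POPC, so check that both probes enter your lecithin.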